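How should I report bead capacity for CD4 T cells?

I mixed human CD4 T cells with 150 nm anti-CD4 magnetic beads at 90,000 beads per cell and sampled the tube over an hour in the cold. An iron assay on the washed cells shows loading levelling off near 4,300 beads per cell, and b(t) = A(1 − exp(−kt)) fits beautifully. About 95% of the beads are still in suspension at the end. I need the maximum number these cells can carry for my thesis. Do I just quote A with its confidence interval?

A bead-binding curve can flatten at only about half of the cells' capacity, even with nearly all the beads still free. One possible reason is that beads differ in antibody number and orientation, so the minority that bind well run out first. Your fit would look just as good in that case, and waiting longer would probably add little. Quote A as an apparent plateau at 90,000 beads per cell.

To find the maximum, keep supplying fresh beads until loading stops rising.

1. Set up five tubes, each with a million cells in 100 µL of cold PBS containing BSA. They will receive one to five rounds respectively.
2. Add your 90,000 beads per cell and incubate for 30 minutes at 4°C, mixing gently every 10 minutes.
3. Spin at 300 × g for 10 minutes and discard the supernatant. For each further round, resuspend and repeat with beads from the stock vial.
4. After a tube's last round, wash it twice by centrifugation and assay its iron against bead standards containing cells.
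5. Treat CD4-negative cells identically, since nonspecific binding builds up too and could pass for extra capacity.
6. Report the level at which another round adds nothing beyond that background. Three rounds are often a sensible allowance, but let your measurements decide.

Don't use a packing calculation to excuse yourself from this. The ceiling of 0.91 × 4R²/r², for cell radius R and bead radius r, moves severalfold with plausible radii and packing fractions, so agreement with it proves little.

The evidence covers few bead products, and bead variability is an inferred explanation. Extra rounds also add dose and time, so include one single incubation matched for both. If fresh beads turn out to add nothing, your 4,300 stands.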